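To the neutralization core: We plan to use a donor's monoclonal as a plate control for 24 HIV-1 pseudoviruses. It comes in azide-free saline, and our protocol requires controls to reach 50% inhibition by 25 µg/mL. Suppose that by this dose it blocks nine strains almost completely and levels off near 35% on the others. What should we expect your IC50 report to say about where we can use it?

Preservative toxicity can masquerade as neutralization, but your buffer removes that concern.

More interesting is that a fixed pass mark will be applied to responses of very different heights. Such marks discard real but weak cases, which misleads whenever failure is read as absence. Here, fifteen partly inhibited strains would be labelled resistant. If you were asking whether this antibody shares the specificity behind its donor's plasma breadth, that could hide a match, and we would compare plasma titres with the concentration giving 20% inhibition, validated with control antibodies.

Your question, however, is where it reaches 50%. A strain held at 35% fails your protocol however real the inhibition is, so recognising that activity would change no decision.

Expect nine IC50 values and fifteen entries of ">25 µg/mL". Order the standard report, use the antibody for those nine strains, and choose another control for the rest.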